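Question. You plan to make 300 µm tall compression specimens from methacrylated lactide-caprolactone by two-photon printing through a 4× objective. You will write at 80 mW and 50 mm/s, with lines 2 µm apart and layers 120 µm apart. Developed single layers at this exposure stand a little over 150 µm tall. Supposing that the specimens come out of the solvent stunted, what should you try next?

Model answer. The design uses the size of one unit to judge whether several will bond. When units are probably strong only in the middle, their edges can overlap and still make a joint that gives way in processing.

Here the units are elongated voxels, whose weakly cured ends probably yield in the solvent. Stunting would suggest too little light, but single layers survive this exposure, and more power does not rescue widely spaced stacks, whose spacing limit is no better at 50 mm/s than at 200 mm/s.

Reduce the spacing first, since single-layer height overestimates it about fivefold in this system. Print 100 × 100 × 300 µm blocks at spacings of 10–100 µm, in 10 µm steps. Develop them and measure them in side view. Choose the widest spacing that reliably leaves them intact and near design height, probably 30 µm, then recover time by scanning faster.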